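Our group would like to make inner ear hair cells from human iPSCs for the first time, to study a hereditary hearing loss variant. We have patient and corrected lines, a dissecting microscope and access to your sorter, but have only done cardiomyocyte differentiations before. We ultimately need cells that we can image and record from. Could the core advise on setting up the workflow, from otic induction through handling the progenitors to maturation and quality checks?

We'd use inner ear organoids, following Koehler 2017 for vestibular-like cells or Moore 2023 if your phenotype requires cochlear identity. Allow six months and pilot the corrected line first.

- Induce aggregates with 10 µM SB431542, low FGF2 and BMP4, adding LDN193189 and higher FGF2 around day 4, then 3 µM CHIR99021 around day 8. Titrate BMP4 (0 to 10 ng/mL) for each line, since it largely determines success.
- Confirm PAX2/PAX8-positive vesicles around day 20. Keep progenitors intact, reserving EPCAM sorting for analysis, because dissociation disrupts the epithelium.
- Mature in floating culture, checking MYO7A, POU4F3 and phalloidin-stained bundles around day 60.
- Microdissect and open vesicles for FM1-43 uptake and patching from about day 70, or considerably later for cochlear cells.

Compare both lines side by side across at least three differentiations.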